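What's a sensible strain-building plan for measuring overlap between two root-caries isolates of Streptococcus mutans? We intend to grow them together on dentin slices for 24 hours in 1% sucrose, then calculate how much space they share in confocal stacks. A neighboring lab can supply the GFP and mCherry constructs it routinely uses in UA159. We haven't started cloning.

Best answer: You'll be moving tools into backgrounds where they are untested. Side effects can depend on the host, so good behavior in a reference strain doesn't transfer, and with one tool per host, any side effect looks like host biology.

Specifically, an mCherry construct can gather one clinical S. mutans isolate into clumps while another's architecture stays put. The evidence is only qualitative, with no established cause. If it happened on your dentin, overlap could fall, and you would infer segregation that the original isolates don't show.

Plan on four strains, with both reporters tried in each isolate, and image them individually before pairing any. Don't accept matching growth rates or biomass as proof of neutrality. Compare each with its unlabeled parent under a common counterstain, using at least five sites per slice and three independent experiments. Exclude any with a consistent shift in form or coverage beyond replicate variation. Should all four qualify, measure overlap in both reciprocal mixtures and check that they agree.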